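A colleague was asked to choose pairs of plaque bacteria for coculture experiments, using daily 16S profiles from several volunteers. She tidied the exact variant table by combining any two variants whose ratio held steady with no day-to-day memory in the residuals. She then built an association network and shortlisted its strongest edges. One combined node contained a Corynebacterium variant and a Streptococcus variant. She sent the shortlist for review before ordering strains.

That node spans two phyla, whereas 16S copies within a genome usually differ by about 1% or less. Close neighbors in plaque can track each other within counting noise, so the tidying may have erased her best coculture candidate.

She should undo the combinations and treat each correlated pair as a question. After classifying both sequences against an oral reference and calculating their identity, she should BLAST them against whole genomes of both taxa and their relatives, recording each variant's best full-length hit per genome.

Variants that match their own taxon closely and the other poorly stay separate, however steady their ratio. Tightly covarying variants that match exactly at different loci of one genome become one node. The existing shortlist needs this check too, because strains with different copy proportions can make such variants drift, leaving an edge between an organism and itself.

Close pairs never found in one genome remain unresolved, so she should build the network both ways before ordering. Even a surviving edge may reflect only a shared habitat.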